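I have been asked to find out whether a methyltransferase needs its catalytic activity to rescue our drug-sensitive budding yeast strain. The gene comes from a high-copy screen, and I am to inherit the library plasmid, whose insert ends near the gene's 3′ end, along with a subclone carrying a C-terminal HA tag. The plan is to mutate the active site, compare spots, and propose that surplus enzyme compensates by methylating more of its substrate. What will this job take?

First I must test the full-length, untagged gene, with its own promoter and 3′ UTR, in the same vector. I will spot it on the same plates as empty vector and both inherited plasmids. The proposed model assumes that extra normal enzyme rescues, and active-site mutants of a tagged protein cannot establish that.

About ten foreign C-terminal residues can create a suppressor. This is established for Sgv1 with a vector or Myc tail, in H3K36R yeast on caffeine, so my enzyme needs checking. I will also sequence both junctions, translate any frame entering the vector to its first stop, and note what is lost and gained.

Comparable rescue would let me use the untagged clone for mutagenesis. Should it fail, I will rebuild the library variant and a full-length version with an unrelated tail, holding promoter and 3′ UTR constant. Rescue by both would show that altering the terminus causes suppression.

Then I can put known inactivating substitutions into a suppressing construct and the library plasmid, confirming protein accumulation before interpreting lost rescue. I will state the catalysis result for the exact allele that suppresses.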